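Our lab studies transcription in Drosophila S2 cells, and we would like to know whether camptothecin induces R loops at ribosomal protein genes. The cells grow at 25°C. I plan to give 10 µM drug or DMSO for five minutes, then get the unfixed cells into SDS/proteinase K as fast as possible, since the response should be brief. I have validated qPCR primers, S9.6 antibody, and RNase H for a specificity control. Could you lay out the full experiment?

Change the harvest so that the cells spend about 15 minutes without drug before lysis. Camptothecin stalls topoisomerase I with one DNA strand cut. SDS at that moment makes the nick permanent, and neighboring hybrids appear to unwind as you extract. Brief gains can vanish and lasting ones can shrink. DMSO samples largely escape this loss, so it biases the ratio.

1. End the five-minute pulse by removing the drug and rinsing with PBS. Pellet loose cells gently.
2. Incubate in fresh medium until 15 drug-free minutes have passed, counting any spins. Resealing is enzymatic, so your normal 25°C is a sensible temperature. Time every sample identically.
3. Remove the medium and lyse in SDS/proteinase K at room temperature.
4. Extract and fragment the DNA as usual. Add a hybrid-containing spike-in, reserve input, and immunoprecipitate with and without RNase H pretreatment.
5. Calculate locus percent input divided by spike-in percent input, then divide the treated value by the DMSO value. Neither the spike-in nor RNase H can reveal hybrids already lost in extraction.

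This timing rests on a limited set of loci in human cancer cells, and the role of nicks is inferred, so test it in your fly cells.

6. Harvest parallel cultures with no recovery. Gains at highly transcribed genes should be larger after the wait.
7. Track trapped enzyme by lysing spare cultures in 1% SDS without proteinase K. Sonicate, add 0.1 volume of 2.5 M KCl, and precipitate on ice. Wash and deproteinize the pellet, then quantify your loci. If enrichment remains after recovery, find the shortest interval that brings it near baseline, because hybrids may decay too.
8. To establish that the gains predate washout, crosslink at the end of the pulse and perform ChIP for catalytically inactive RNase H1.

Report the pulse and recovery lengths together.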